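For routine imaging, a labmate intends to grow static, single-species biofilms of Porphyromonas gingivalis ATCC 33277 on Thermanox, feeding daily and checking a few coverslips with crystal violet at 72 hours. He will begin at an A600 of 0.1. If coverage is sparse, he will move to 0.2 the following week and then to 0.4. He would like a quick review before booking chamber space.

Attached biomass does not always rise with the inoculum in this system. Seeding more of this strain alone on Thermanox can leave less biofilm, and can prevent it entirely. His schedule moves only upward, so he could spend weeks adjusting in the wrong direction.

I would have him begin at a final A600 of 0.01, which is enough for clear staining at three days even with daily feeding. He should give a 48-hour culture one PBS wash and seed it in pre-reduced brain heart infusion supplemented with hemin and menadione. During the 72 anaerobic hours, he should renew roughly three-quarters of the medium daily, then rinse once gently in PBS.

Should he keep 0.1 and find it sparse, the next run should contain replicates at 0.1 and 0.01 from one culture, all fed and rinsed alike, plus a medium-only coverslip for subtraction. Markedly less stain at 0.1 would make reducing the inoculum his first remedy to try. The cause of the effect is unknown, but he can choose by the staining regardless. I recommend booking the chamber and starting light.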